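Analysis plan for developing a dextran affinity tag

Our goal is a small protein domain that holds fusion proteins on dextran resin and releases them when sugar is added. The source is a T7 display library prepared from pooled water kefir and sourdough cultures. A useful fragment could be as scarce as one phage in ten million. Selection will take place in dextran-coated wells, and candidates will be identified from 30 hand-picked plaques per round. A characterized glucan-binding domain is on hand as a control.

The first and most consequential task is to set the number of rounds. A carbohydrate binder's odds may improve just 10- to 15-fold per cycle once regrowth is counted. A conventional three-round screen would lift our fragment to only 0.01–0.03%, and we could wrongly discard a good library. Writing odds as f/(1−f) for a fraction f, and the gain per cycle as E, we need log(target odds / starting odds) / log(E) rounds. From 10⁻⁷ to 10%, that comes to about five or six. We will reserve time for eight.

Second, we will calibrate E, since the assumed range is poorly established and may not fit dextran. Phage carrying the control will be mixed with empty phage at 10⁻³, 10⁻⁵ and 10⁻⁷. Plaque PCR over successive cycles will show how quickly its odds rise, and that rate will replace our assumption.

Third, we will load roughly 3,000 copies of each clone. The opening incubation will be overnight at 4°C, and later ones will last two hours at 37°C. Nine washes will follow, the first six with Tween. Blocking will alternate in two-round stretches between 3% BSA and 5% skim milk, so that neither is consistently selected for.

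Fourth, bound phage will be released with isomaltooligosaccharides at 37°C for an hour. A little eluate will be titered and the rest amplified, with a sample stored from each cycle.

Fifth, we will look for repeated PCR product sizes and verify them by sequencing, without relying on titers. The probability of picking a clone is 1−(1−f)^30, about 3% at a frequency of 0.1% and 96% at 10%. Early blanks are therefore expected.

Finally, purified candidates will be tested on glycan arrays and dextran resin. Enrichment and sugar elution prove neither binding nor specificity, and a single domain may bind too weakly to serve as a tag. We expect a short list biased toward dominant organisms, and prolonging selection will not bring back outcompeted clones.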